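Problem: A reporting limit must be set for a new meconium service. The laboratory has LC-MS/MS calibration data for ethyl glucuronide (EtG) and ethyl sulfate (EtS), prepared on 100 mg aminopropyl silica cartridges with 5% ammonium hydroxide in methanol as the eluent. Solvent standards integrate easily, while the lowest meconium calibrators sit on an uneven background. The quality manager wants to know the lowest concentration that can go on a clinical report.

Switch to collecting EtS and EtG in separate fractions before you set any limit. Methanolic ammonia releases meconium interferences with the analytes, so your present limit would largely reflect that background. Going straight to 5% formic acid in methanol also brings impurities out with EtG.

Mix the reagents fresh, by volume. Steps 4 and 5 matter most.

1. Homogenize 200 mg meconium and deuterated standards in 0.5 mL methanol. Add 1 mL acetonitrile and centrifuge. Halving the acetonitrile can cost about half the recovery.
2. Pass 1 mL methanol and then 1 mL of 1% aqueous formic acid through the cartridge.
3. Apply the supernatant, wash to waste with 1 mL methanol, and dry under vacuum for 3 minutes.
4. Collect EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/**acetonitrile**. This solvent keeps both EtG and the impurities on the sorbent.
5. Flush out the impurities with 1 mL of **1% formic acid in methanol**, followed by 1 mL methanol. Discard both and dry for 3 minutes. EtG is only known to withstand this wash after step 4.
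6. Collect EtG in a new vial with 1 mL of **3% formic acid in methanol**.
7. Take each fraction to dryness under nitrogen at 50 °C. Pooling them wet creates ammonium formate, which suppresses the signal.
8. Dissolve the residues, together if desired, in 100 µL of 0.1% aqueous formic acid.

Support for this cleanup is limited to one sorbent brand, so test all fractions from spiked meconium. If the acid wash contains EtG, make it weaker or smaller.

Calculate the matrix effect as 100 × (B/A − 1), where B is the response of blank extract spiked after cleanup and A is the response in solvent. It may still exceed ±20%, so calibrate in matrix. Then report down to the lowest level meeting your precision, bias and identification criteria, which may be a few ng/g.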